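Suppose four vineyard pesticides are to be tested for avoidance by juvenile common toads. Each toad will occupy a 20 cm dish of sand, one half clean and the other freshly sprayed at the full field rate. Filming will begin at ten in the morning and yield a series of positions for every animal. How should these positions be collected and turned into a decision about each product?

Start with what the camera sees. At any moment a toad is on treated sand, on clean sand or at the boundary. Exclude a 2.5 cm boundary strip and call the remaining times T and C. Occupancy is P = 100 × T / (T + C). Indifferent animals should average 50%, provided the dishes have no side bias, so run untreated dishes first.

Now divide the record into hours. Full-day occupancy is the average of the hourly occupancies, weighted by scored time. With roughly equal weights:

P(day) ≈ [P(first hour) + 23 × P(remaining hours)] / 24.

A one-hour test measures only the small first term. It can stand for the day only if the remaining hours resemble it, and for avoided formulations they don't. First-hour occupancy is roughly 50%, even after 15 minutes of acclimatization, while full-day occupancy is typically about 25% or less. Measuring the first term more precisely sets no limit on later avoidance, so a short null describes only its own window.

The difference might come from slow settling and exploration, or from time of day. Recording for about 24 hours, with infrared at night, covers either.

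Next consider effort. The share of evenly spaced snapshots on a side estimates the share of time spent there, so counts can replace T and C. Snapshots every 15 or 60 minutes give group means within about one percentage point of continuous tracking, although borderline effects can lose significance.

Snapshots of one toad are not independent, so each animal contributes a single P. Compare these with 50% by Wilcoxon signed-rank test, controlling the false discovery rate across the four products. Because individuals differ widely, a group near one third can miss significance. Follow that up, trying more animals first.

Finally, substituting a shorter window requires a 24-hour pilot with a product expected to be avoided, showing similar avoidance in each animal's window and day. That supports only the product and setup piloted. For these four pesticides, film until ten the next morning.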